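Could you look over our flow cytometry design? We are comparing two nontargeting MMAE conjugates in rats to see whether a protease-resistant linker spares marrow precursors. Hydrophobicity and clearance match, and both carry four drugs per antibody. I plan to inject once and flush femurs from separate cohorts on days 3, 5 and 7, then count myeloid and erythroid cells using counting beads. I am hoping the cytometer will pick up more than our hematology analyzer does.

Replace the three early harvests with one late harvest after repeated dosing. A sensitive instrument cannot count damage that has yet to develop. Your current window appears to be dominated by hydrophobicity, which you have equalized, while the effect of cleavage seems to emerge over weeks.

1. Assign five or six rats each to vehicle and the two conjugates. Give 10 mg/kg intravenously on days 1, 8, 15 and 22, using less if both conjugates severely suppress marrow.
2. Follow the same animals with blood neutrophil and reticulocyte counts, taken predose on days 8 and 22 and again on day 28. Carry on if the first sample shows nothing.
3. On day 29, run your panel on one femur and report absolute cell numbers. Fix the other femur and the sternum for lineage cellularity grading.
4. Base your conclusion on the late difference between conjugates.

Depletion that appears late and mainly with the cleavable linker supports cumulative injury from cleavage, though it does not locate the cleavage. This schedule has little evidence behind it, so check that cytometry, blood and histology agree.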